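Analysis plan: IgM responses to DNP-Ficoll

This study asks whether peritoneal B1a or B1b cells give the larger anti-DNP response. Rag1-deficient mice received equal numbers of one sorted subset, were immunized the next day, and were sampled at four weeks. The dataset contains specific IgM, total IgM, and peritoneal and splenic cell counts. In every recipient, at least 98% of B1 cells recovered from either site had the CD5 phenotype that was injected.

Compare anti-DNP IgM directly between the two transfer groups. Treat the mouse as the experimental unit, apply Welch's t-test to log-transformed titers, and report the ratio of geometric means with its 95% confidence interval. Display all individual values. Present total IgM and recovered B1 numbers alongside them, so that readers can judge whether unequal engraftment contributes to any difference.

Group labels become misleading when animals given B1a cells accumulate a substantial B1b population, through either loss of CD5 or expansion of contaminants. Antibody must then be related to each subset's count, because the B1a group's response could come from either. Reports of this change are few and inconsistent across laboratories, so anyone repeating the experiment should review their own endpoint staining.

In this cohort, recovered cells matched the injected phenotype in every animal and at both sites. Each group therefore represents its intended subset, and no model separating the two counts is needed. Conclusions will be restricted to this antigen and this four-week transfer.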